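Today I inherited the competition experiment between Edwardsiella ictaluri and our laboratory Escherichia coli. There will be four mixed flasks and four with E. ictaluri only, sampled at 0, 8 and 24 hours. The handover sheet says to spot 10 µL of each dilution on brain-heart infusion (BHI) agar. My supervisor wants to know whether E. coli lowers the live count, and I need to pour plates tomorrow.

Spots of E. ictaluri on plain BHI can come up as patches with no countable colonies, probably because scattered cells succumb to peroxide. E. coli makes catalase, so it might rescue them and hide its own effect. All my plates will get 100 U/mL of filter-sterilized bovine liver catalase, added at 45–50 °C, to restore single colonies. Should I need selection, I will supplement that agar too and benchmark it against catalase BHI, since plain BHI could fail as well. Only one strain supports this, so I will try ours both ways first.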